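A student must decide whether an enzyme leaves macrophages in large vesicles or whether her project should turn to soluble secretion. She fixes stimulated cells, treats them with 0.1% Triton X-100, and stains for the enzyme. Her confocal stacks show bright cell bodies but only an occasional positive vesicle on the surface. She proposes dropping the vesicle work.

Question 1: Do the images justify her decision?

Answer: They do not, because her preparation could have removed the evidence. Fixation leaves large vesicles delicate enough to detach in 0.01% SDS with 0.004% Triton, and she used 25 times that much Triton. Intact cell bodies do not show that vesicles survived.

Question 2: How should she repeat the experiment?

Answer: She should give newly fixed cells 0.0015% SDS plus 0.0006% Triton in PBS for 8 minutes at room temperature. One gentle wash follows, and everything afterward must be detergent-free. These conditions are not established across markers, so she should confirm internal signal above isotype and no-detergent controls.

Question 3: Suppose she then finds positive vesicles, but fewer than she hoped. Can she call the route minor?

Answer: The count alone cannot settle that, since even careful immunostaining may remove around half. She should estimate the surviving fraction as transmitted-light vesicles per cell after staining divided by those just after fixation, and treat her stained count as a floor.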